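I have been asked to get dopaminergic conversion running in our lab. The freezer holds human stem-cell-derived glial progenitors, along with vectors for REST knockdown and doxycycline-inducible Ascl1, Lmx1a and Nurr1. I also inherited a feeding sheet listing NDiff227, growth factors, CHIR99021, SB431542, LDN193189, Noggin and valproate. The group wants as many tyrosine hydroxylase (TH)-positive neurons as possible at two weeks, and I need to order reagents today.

Before copying that sheet, I should ask whether it suits my starting cell. It is the standard recipe also used on fibroblasts, which depend on the small molecules. With glial progenitors, following it could cost me around nine tenths of the attainable TH cells. Perhaps glia need less pushing because they are closer relatives of neurons, though that is untested.

So I will order Neurobasal and B27. Doxycycline goes into the glial medium at 2 µg/mL one day after transduction and stays throughout. On day 3, I will change to B27/Neurobasal with the customary 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. CHIR99021, the three SMAD inhibitors and valproate all stay out. I am tempted by an early CHIR99021 pulse, but even that lowers TH.

How will I know it worked? TAU can look equally good in a poor medium, so I need day 14 TH counts, both per well and per TAU-positive neuron. Ki67 and GFAP will reveal dividing, leftover glia. Since the recipe has had little replication, I will keep comparison wells across independent batches.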